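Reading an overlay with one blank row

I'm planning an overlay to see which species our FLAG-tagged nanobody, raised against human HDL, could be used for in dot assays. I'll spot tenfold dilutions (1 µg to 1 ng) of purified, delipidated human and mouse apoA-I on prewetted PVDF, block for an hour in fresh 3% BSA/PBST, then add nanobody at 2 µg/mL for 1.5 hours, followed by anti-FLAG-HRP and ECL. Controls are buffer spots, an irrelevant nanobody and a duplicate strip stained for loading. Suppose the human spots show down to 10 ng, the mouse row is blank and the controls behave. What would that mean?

The first thing I'd ask about a blank row is whether the protein was still there when the nanobody arrived. Your stained duplicate shows that it was loaded, but the probed strip then spends hours in Tween, and apoA-I is an amphipathic protein that associates with detergent. Some could leach off. Still, prewetted PVDF holds protein tightly, and to explain your result the 1 µg mouse spot would have to drop below the equivalent of 10 ng while its human counterpart stayed readily detectable. That is far too lopsided for two proteins with such similar physical properties.

The blocker deserves a thought too, because BSA can carry bovine apoA-I, which might soak up a cross-reactive nanobody during the incubation. But that would lower the free nanobody available to both rows, and a human signal at 10 ng shows that plenty remains active. It might cost you a very weak mouse interaction, though hardly one you could build an assay on.

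Then there's the antigen's form. A nanobody raised against HDL might need lipid-bound apoA-I, or recognize another component of the particle altogether. Your human row settles that, since it binds the delipidated, immobilized protein, and the irrelevant nanobody rules out general stickiness or direct binding of the anti-FLAG reagent. Meanwhile, mouse and human apoA-I differ at roughly a third of their residues, so losing a single epitope is entirely ordinary. A mouse complex that forms but falls apart during the washes would lead to the same practical answer.

I'd take the result at face value, and with considerable confidence. The nanobody detects human apoA-I and is not useful for mouse apoA-I in this dot assay, where its response is down by about a hundredfold or more, given that 1 µg of mouse protein gives less signal than 10 ng of human. Run it as you've described.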